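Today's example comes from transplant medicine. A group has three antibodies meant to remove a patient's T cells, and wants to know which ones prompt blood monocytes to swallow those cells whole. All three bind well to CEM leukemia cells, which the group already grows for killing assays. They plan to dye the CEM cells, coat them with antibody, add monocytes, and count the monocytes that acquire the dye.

Think about what the monocyte has to do. A killer cell only needs to touch its target, but a phagocyte must wrap all the way around it, and a CEM cell is bigger than a monocyte. Three good antibodies could all read as background.

So start with primary blood T cells, which are smaller, and confirm that the antibodies bind them. Give targets and monocytes different dyes. Coat 30,000 targets for 30 minutes at 37°C, add 90,000 monocytes, and wait three hours. Then stain a T cell surface marker that your antibody does not block, to exclude targets stuck on the outside. Take the percentage of monocytes containing target dye, and subtract the percentage obtained with an irrelevant antibody of the same isotype.

I should add that this advice comes from limited work with HIV-infected cells. Size is the probable explanation, but it is unproven, and laboratories disagree. Check it in your own system by titrating antibody on both kinds of target before you believe any negative from the line.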